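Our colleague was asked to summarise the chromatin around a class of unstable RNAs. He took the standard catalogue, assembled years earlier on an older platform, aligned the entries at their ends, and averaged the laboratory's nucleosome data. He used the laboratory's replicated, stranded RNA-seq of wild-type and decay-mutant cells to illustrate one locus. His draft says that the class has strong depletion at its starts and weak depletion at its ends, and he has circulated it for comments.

The claim about weak depletion is not yet supported. A shallow average trough could mean that most entries have a little depletion, or that a few have a lot. Stable RNAs mistakenly included in the catalogue would produce the second pattern.

The sequencing used for his illustration should be applied to every entry. He should put coverage on a scale of ten million mapped reads, average replicates, and compute (mutant + 1)/(wild type + 1) along each transcript. Sustained doubling or more counts as confirmation. Failures with ample reads are doubtful members, although not proven stable, and those with few reads remain unresolved.

The revised figure needs separate curves for the entire catalogue, confirmed entries and unconfirmed entries, across unscaled 500 bp windows at either end. Coding and stable noncoding transcripts should appear too.

If the trough follows the unconfirmed entries across nearby cutoffs, he should report that the class shows no well-defined 3′ depleted region, noting that uncertain ends could conceal one. If confirmed entries keep it, he should examine neighbouring genes and digestion bias before retaining his claim.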